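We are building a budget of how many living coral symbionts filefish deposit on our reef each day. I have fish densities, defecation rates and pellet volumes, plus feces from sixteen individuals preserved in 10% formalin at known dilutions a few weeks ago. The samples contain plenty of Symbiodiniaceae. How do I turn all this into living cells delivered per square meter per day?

Most people would multiply the density of intact-looking cells by daily fecal output. That probably inflates the budget, because dead symbionts can keep their shape. Get the live density with trypan blue, which Symbiodiniaceae reportedly still exclude after 10% formalin if they were alive when fixed.

Validation is sparse, so begin with healthy, heat-killed and mixed controls, fixed and stored like the feces. They should read brown, blue and in proportion. If they cannot be separated, present a budget of intact cells.

Homogenize the feces for five seconds in a hood and sieve through 120 µm and 20 µm mesh. Stain three volumes of filtrate with two of 0.4% dye for five minutes. Average eight hemocytometer counts of golden-brown, round, 6–12 µm cells showing a pyrenoid or accumulation body, leaving out blue ones.

Live cells/mL equal the brown chamber concentration × 5/3 × fixative dilution. Average across fish, including zeros, then multiply by mL per pellet, pellets per fish per day, and fish per square meter. This estimates delivery of dye-excluding cells, whose ability to divide remains untested.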